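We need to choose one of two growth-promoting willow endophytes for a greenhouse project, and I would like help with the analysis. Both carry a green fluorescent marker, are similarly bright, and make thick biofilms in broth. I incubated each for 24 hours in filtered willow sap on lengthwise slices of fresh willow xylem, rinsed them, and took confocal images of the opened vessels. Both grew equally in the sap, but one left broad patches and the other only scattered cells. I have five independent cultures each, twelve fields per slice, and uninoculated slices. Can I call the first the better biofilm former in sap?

Yes, provided the difference holds across your cultures. Sparse biofilm in sap deserves suspicion when it is measured on bare glass or plastic, because those materials lack the cellulose-rich wall that the bacterium may need for attachment. A cellulose-based coating can help in that case. Your cells were offered real willow vessel walls, so the relevant surface was already present and an ordinary coverage comparison is appropriate.

Hide the strain labels and outline the exposed vessel wall in every image. Use the uninoculated slices to set a threshold above the wood's own fluorescence, and apply it to both strains. Divide the fluorescent area inside each outline by the outlined area. Average the fields to obtain one value per culture, giving five values per strain, and report the difference between strains with a confidence interval.

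Similar growth makes starvation an unlikely explanation for the gap. If the interval clearly favors the first strain, take it forward. State that the ranking applies to static sap at 24 hours, since flow in a living stem may change biofilm development.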